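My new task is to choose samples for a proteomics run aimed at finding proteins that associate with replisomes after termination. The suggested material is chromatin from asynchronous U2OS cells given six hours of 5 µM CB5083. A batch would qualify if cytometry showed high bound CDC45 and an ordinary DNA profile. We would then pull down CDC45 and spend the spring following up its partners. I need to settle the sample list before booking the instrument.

The partner list depends on what those replisomes are doing at harvest, and our acceptance test can't tell me. Cells on this treatment keep an ordinary profile while making less DNA and crawling through S phase. I would probably be pulling down stalled forks along with terminated ones, then calling all their partners post-termination factors.

So I want companion dishes that show progress. They get 10 µM EdU for half an hour, a wash, and then CB5083 or vehicle. I'll harvest at the start, at six hours and near eight hours, when controls should be through S. For the undivided EdU-positive population, position is (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Comparing its increase gives me the size of the delay, and I expect the drugged cells to be left in early or mid S.

For discovery, there is better material. Depleting LRR1 in U2OS keeps CDC45 on G2 chromatin without lowering EdU incorporation. I'll make 50 nM LRR1 siRNA for 72 hours the main condition and give its hits priority over those found only with CB5083.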